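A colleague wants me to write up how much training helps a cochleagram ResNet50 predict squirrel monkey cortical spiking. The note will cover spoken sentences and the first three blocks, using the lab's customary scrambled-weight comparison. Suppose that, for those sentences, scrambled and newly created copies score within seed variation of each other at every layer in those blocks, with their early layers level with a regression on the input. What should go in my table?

I need to be sure the comparison isn't artificially low. That happens when scrambling trained weights yields worse predictions than default initialization does. It is a known problem for this architecture in squirrel monkey auditory cortex, strongest with vocalizations, and it makes the gain from training look larger.

Under the conditions I've been given, that gap is absent. The two controls agree at every layer I'll report, on the only stimulus set I'll report. Their early layers also match the input regression, so I have no sign that both are performing badly together. Swapping one for the other would change my answer only by about the variation between seeds.

That agreement doesn't extend automatically to calls or deeper blocks, but neither is in this note.

I'll keep the customary comparison. The table will give trained minus scrambled scores for each layer, using the same cross-validated readout, with the spread over seeds, our cochleagram baseline and a sentence saying that the controls agree.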